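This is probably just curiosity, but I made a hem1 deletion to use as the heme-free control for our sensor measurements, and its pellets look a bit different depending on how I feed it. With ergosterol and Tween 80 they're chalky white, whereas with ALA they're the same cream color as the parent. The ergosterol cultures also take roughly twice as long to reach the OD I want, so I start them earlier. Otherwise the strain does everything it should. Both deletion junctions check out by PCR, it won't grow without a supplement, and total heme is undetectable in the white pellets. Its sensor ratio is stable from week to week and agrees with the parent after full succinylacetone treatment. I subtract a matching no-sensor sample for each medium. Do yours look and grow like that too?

I don't have cultures of my own to compare, but yes, that is how a hem1 deletion should look and grow, and nothing you describe suggests a problem.

The color fits the biology. Hem1 makes ALA, so feeding ALA bypasses the deletion and restores heme and the cytochromes, which contribute to the normal cream tint. Ergosterol and Tween 80 only supply the sterol and unsaturated fatty acids that cells need heme to make. Those cells stay heme-free, so a paler pellet makes sense.

The slower growth is expected too. Without heme they can't respire, so they live entirely by fermentation while relying on imported lipids. Taking twice as long is unremarkable, and starting them earlier is the right response. They will usually level off at a lower OD as well, because they can't use the ethanol once the glucose is gone.

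Your junction PCRs, supplement dependence, undetectable heme and agreement with succinylacetone together make this a well-validated control, and the matched blanks take care of background differences between media. Keep using the ergosterol and Tween cultures as your heme-free reference. If you ever start one from an ALA-grown stock, just wash the cells and allow plenty of doublings, such as two successive passages, to dilute out the leftover heme.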